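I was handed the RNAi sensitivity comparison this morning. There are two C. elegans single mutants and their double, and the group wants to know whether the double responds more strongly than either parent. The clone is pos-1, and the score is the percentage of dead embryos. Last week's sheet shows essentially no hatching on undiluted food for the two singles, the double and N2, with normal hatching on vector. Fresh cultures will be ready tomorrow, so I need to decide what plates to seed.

Do I need to crowd my mixtures between 50% and 100%? That matters when a clone works poorly in wild type and only just carries a sensitive mutant over the threshold, so that slight dilution erases the phenotype. But N2 is fully affected here. This clone is potent and may need considerable dilution. I'll use the ordinary wide series of 100%, 50%, 25%, 10% and 1% in density-matched vector culture, find where lethality falls to a low level in the more sensitive single, and compare all the strains there on one batch of plates.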